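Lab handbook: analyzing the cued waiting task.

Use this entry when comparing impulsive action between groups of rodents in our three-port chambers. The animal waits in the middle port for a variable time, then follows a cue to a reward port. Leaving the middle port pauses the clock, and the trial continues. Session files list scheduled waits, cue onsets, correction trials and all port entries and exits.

1. Sort all pre-cue withdrawals into premature initiations (a prompt return with no reward-port visit) and false alarms (a reward-port entry before the cue). Treat both as main outcomes. This matters most, because initiations are several times commoner and can expose differences that false alarms miss.

2. Set duration limits for flicker and disengagement while blind to group, ideally against video. Overly strict limits erase real events.

3. Remove correction trials, which repeat errors, and divide each animal's counts by its remaining trials. Count every event, since one wait can contain several.

4. Plot both rates against scheduled wait, and separate short from long waits at a boundary chosen beforehand. Pooling lets easy trials dilute an effect.

5. Model group, wait length and their interaction, allowing for sex, repeated measures and, for prenatal treatments, litter. Inspect extreme animals, completed trials and reaction times to catch other explanations.

6. Report both rates, because similar false alarms alone do not establish similar impulse control. Initiations are not always the more sensitive measure and may partly reflect hyperactivity, so measure activity separately when that matters.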